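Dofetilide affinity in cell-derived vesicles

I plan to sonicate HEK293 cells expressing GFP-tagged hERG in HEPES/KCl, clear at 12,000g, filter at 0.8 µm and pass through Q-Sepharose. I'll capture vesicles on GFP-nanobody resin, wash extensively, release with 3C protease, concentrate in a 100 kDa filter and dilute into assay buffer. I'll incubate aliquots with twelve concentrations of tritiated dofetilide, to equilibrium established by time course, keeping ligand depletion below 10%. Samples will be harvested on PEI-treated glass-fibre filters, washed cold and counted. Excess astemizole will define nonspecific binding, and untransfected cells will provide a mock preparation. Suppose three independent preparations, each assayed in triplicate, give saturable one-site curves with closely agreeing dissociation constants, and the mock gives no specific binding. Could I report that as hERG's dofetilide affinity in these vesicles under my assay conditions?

The counter sees tritium left on a filter, so we should ask what besides hERG could hold it there. Dofetilide can stick to glass fibre, partition into lipid or accumulate inside vesicles as a weak base. Sticking and partitioning should be roughly linear with concentration and be removed by the astemizole subtraction. Trapping is more interesting, because excess astemizole might reduce it and make it look specific. However, these washed vesicles have no supplied ATP to sustain an acidic interior, and trapping is unlikely to mimic a reproducible, high-affinity single site.

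Could another protein bind both drugs? Untransfected cells offer the nanobody nothing to capture, so the mock will contain few vesicles. It excludes binding from resin carryover, protease and filters, but says less about proteins travelling alongside hERG. Still, we have selected vesicles for an overexpressed channel with a well-established dofetilide site. A passenger would need to dominate that signal, or have nearly the same affinity, to leave a clean one-site curve. That seems unlikely.

We might also lose signal. Small vesicles can pass through filters, but PEI helps retain them, and losing a constant fraction lowers apparent capacity without shifting the dissociation constant. The same is broadly true of modest dissociation during consistent cold washes. Capture through a cytoplasmic tag favours inside-out vesicles, which should not obstruct a membrane-permeant drug that enters the pore from the cytoplasmic side. The time course and depletion limit address the two main ways the fitted constant could be distorted. Finally, vesicles lack a controlled membrane voltage, so channel state and affinity may differ from those in patch-clamp recordings, but your claim does not extend that far.

I would go ahead as planned and, given those results, report the value as hERG's dofetilide dissociation constant in these vesicles under your stated buffer and temperature conditions. I am confident in that reading, because the remaining risk of another binding site is small and the claim matches the measurement.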